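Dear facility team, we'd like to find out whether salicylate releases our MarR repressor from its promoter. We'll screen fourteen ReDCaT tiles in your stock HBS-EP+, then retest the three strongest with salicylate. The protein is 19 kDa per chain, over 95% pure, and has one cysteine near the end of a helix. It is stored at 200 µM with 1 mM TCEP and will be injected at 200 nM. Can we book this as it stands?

Thanks for the details. Your choice of tiles rests on signal size, and signal size depends on how heavy the binding species is. When a protein can couple to its neighbours during an assay, the largest responses may cease to mark its preferred sites.

After dilution you'll have just 1 µM TCEP, and our buffer supplies no reductant. Even a cysteine with no partner inside its own dimer may reach one on another. An oxidized MarR repressor can then respond strongly on every tile, probably because of disulfide-linked multimers. We don't know how common this is, but your top three might contain no operator, making the salicylate result irrelevant to repression.

We'll book it with one amendment. Add fresh 1 mM DTT to the running buffer and all dilutions, including those with salicylate, starting with the initial screen. Use 10, 100 and 1,000 nM protein, and carry forward only tiles that clearly exceed an unrelated probe. If all fourteen still respond, please pre-reduce an aliquot and rerun it unchanged before asking us for lower concentrations, higher salt or competitor DNA.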